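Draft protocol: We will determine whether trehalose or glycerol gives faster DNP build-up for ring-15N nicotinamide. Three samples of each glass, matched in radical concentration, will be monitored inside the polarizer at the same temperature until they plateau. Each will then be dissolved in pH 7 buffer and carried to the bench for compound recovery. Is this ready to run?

Comments: Unequal radical loading would be the standard objection, but the samples are matched.

The last sentence resembles a risky procedure, since polarization can drain quickly when a solution leaves a strong field. Neutral ring-15N nicotinamide can lose nearly all of it, possibly through proton exchange. Ordinary water at pH 12–13 can prevent this where D2O cannot, although labs disagree, and you should check before any future liquid measurements.

For that loss to bias a result, however, data must be collected after transfer. Your curves are complete before any solvent arrives, and relaxation leaves the recovered compound intact. Go ahead.

1. Record each build-up with identical pulse settings.
2. Fit the time constants and compare the glasses.
3. Dissolve in pH 7 buffer and recover the compound as drafted.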